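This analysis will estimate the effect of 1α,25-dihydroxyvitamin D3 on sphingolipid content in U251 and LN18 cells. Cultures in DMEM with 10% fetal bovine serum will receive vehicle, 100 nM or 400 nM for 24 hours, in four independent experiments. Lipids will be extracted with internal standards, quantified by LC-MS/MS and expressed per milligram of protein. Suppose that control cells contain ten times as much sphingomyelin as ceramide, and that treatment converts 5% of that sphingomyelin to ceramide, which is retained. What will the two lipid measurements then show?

Start with the pool sizes, taking the tenfold ratio as molar. If control cells hold 100 units of sphingomyelin and 10 of ceramide, converting 5% of the sphingomyelin moves 5 units across, because each molecule hydrolysed yields one ceramide. That leaves 95 units of sphingomyelin and 15 of ceramide.

One concern is that these doses could injure the cells, since dying cells generate ceramide and can lose protein, which would alter your denominator. To account for a rise this large, there would probably need to be substantial death within the day. Although 100 and 400 nM are well above physiological levels, serum binds much of the hormone, and its effects on glioma lines at such concentrations are generally modest and develop over days. Extensive death at 24 hours in 10% serum is therefore unlikely, and your protein yields and the appearance of the cultures should reveal it. It does not change the prediction.

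The more relevant issue is whether both changes will be visible. Variation from extraction, LC-MS/MS and the protein assay might total roughly 10–15% between experiments. That is small beside the ceramide change but larger than the sphingomyelin change, so four experiments are unlikely to resolve the latter.

You should therefore see ceramide rise by about 50%, to 1.5 times control, while sphingomyelin falls by 5%, to 0.95 times control, and probably looks unchanged. The sphingomyelin-to-ceramide ratio will drop from 10 to about 6.3, a useful figure because the protein measurement cancels out. A clear ceramide increase with no significant sphingomyelin loss is just what this conversion predicts, so it would not argue against hydrolysis, although those two measurements alone would not prove where the ceramide came from.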